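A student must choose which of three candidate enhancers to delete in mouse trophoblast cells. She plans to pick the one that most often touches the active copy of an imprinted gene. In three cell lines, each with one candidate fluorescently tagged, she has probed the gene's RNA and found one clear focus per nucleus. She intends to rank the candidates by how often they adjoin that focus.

**1. What could a quick ranking get wrong?**

It could favour an enhancer beside a pool of released RNA and miss one touching the gene. A single clear focus need not lie at its source, so she could delete the wrong element.

**2. What must she establish first?**

She must show that focus and locus coincide in these cells, since displacement is too little studied to predict. She labels the RNA in undenatured, 3D-preserved cells using a biotinylated probe and tyramide, alongside an RNase control. She then repermeabilizes, denatures and adds a differently coloured DNA probe for the gene. Where both alleles show, she calculates d = √(Δx² + Δy² + Δz²) from the focus to the nearer allele and counts the fraction within a resolution-based cutoff, such as 1 µm.

**3. How does that decide the ranking?**

If foci consistently adjoin an allele, she scores enhancer contacts from that allele's DNA signal. If many lie apart, she discards the ranking and seeks a validated transcript from a tightly linked gene with established imprinting.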